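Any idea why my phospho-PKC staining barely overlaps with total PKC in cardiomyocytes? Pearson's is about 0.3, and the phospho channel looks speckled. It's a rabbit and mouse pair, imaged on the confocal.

My best bet is that the phospho channel is mostly nonspecific puncta over a weak real signal. A Pearson's of 0.3 isn't itself a failure, since noise lowers it and only some PKC may be phosphorylated, but real phospho spots should still contain total PKC.

I'd consider these causes, in order:

1. The phospho signal is weak or has been lost. Fix immediately in fresh 4% formaldehyde for 10 to 15 minutes, include phosphatase inhibitors, and use TBS with 3% BSA. Titrate from 1:100 to 1:800, overnight at 4°C.
2. The antibodies see different isoforms. Many phospho-PKC antibodies recognize several, and cardiomyocytes have alpha, delta and epsilon in different places. Check both datasheets and match the isoform.
3. The speckles are aggregates or autofluorescence. Spots on bare glass suggest aggregates, so spin both primaries and secondaries at about 15,000 g for 10 minutes. Spots in several channels suggest autofluorescence, so move phospho to far red.
4. The total channel is misleading. If this is mouse heart tissue, anti-mouse secondary binds endogenous IgG and needs a Fab block.

The quickest test is one run with your usual stain, a secondary-only control, and a fixed, permeabilized sample treated with lambda phosphatase beside a buffer-only control, all without inhibitors during that incubation. Speckles without primary are secondary background or autofluorescence. Those that need primary but survive phosphatase are probably nonspecific. If they vanish, they are phospho-dependent, though possibly on another protein.

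For live cells, add 100 nM PMA for 10 to 15 minutes, which should move conventional and novel isoforms to membranes. Many PKC sites are constitutively phosphorylated, so look for both signals moving together rather than brightening.

Scan sequentially with matched optical sections and fourfold averaging, then calculate Pearson's within individual cells. If the antibody still fails, use total PKC translocation as your activation readout, backed by a Western blot for phosphorylated PKC substrates.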